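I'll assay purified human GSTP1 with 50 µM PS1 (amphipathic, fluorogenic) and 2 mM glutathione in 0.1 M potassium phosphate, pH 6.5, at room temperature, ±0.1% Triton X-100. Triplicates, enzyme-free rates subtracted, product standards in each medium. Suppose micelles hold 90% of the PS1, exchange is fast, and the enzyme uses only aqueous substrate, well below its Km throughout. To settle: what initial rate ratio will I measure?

Well below Km, the initial rate equals kcat/Km multiplied by the enzyme concentration and the concentration of accessible substrate. Without detergent, that substrate concentration is 50 µM. Triton X-100 at 0.1% is about 1.6 mM, well above its critical micelle concentration of roughly 0.2 to 0.3 mM, and with 90% of the PS1 in micelles, 5 µM remains in the water. Fast exchange replenishes this pool as it is consumed, but only to its equilibrium level, so it does not restore the rate. Glutathione is hydrophilic and stays at essentially 2 mM in both conditions.

One possible complication is that Triton inhibits or unfolds GSTP1, which would lower the rate for a reason unrelated to partitioning. Triton is a mild nonionic detergent that generally leaves soluble enzymes folded, so denaturation is unlikely. Some binding of detergent monomer at the hydrophobic substrate site is conceivable, but even a 20% loss of activity would only move the ratio from 0.10 to 0.08. Inhibition alone would have to reach 90% to mimic the predicted effect, and nothing here suggests that. A ratio well below 0.1 would be the reason to investigate it.

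Micelles could also change the brightness of the product or the speed of the uncatalysed reaction, potentially by enough to distort raw fluorescence slopes. The design already covers both, because each medium has its own product standards and enzyme-free rate.

The measured initial rate with Triton should therefore be about 0.10 of the rate without it, a tenfold decrease, once both are background-corrected and expressed as product formed per unit time.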